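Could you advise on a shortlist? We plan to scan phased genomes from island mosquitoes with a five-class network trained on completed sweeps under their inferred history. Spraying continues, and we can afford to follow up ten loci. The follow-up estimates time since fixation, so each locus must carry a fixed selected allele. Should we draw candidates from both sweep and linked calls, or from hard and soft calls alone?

Your detector knows one form of something that probably occurs in several, and unfamiliar forms tend to slip out of the count. An assay for a plant compound, for example, misses whatever the cells have stored with sugars attached. Your network may likewise label centered partial hard sweeps as linked, rarely soft, probably because they resemble flanking regions. Reports are mixed, so anyone seeking ongoing selection should test this by simulation, and see whether partial classes with linked counterparts restore them.

For that loss to hurt, however, you would have to want those loci. An unfinished sweep has no time since fixation, so it is ineligible whatever its label. Keep your network and draw from the hard and soft calls alone. Take the ten best-supported loci that meet your fixation requirement.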